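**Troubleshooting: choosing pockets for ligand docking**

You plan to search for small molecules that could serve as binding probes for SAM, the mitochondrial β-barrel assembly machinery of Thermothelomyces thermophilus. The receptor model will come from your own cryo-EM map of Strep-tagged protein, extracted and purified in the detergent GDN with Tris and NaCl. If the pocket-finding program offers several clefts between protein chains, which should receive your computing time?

**Deal with the sample first.** In ordinary GDN buffers, T. thermophilus SAM forms artificial dimers. A cleft between the two copies could score well and still be a product of purification. Deleting one copy from the model would leave any distortion caused by its partner.

**Remedy.** Supply 200 mM arginine from the start, which enriches this preparation for single complexes.

1. Add it to the extraction, affinity wash and elution buffers, then adjust each to pH 8.0.
2. Extract membranes at about 10 mg/mL protein with 2% GDN for 17.5 hours at 4 °C.
3. Capture the clarified extract on Strep-Tactin, wash in buffer containing 0.02% GDN, and elute by adding 2.5 mM desthiobiotin.
4. Run size exclusion in GDN buffer, where arginine is optional, and concentrate to 5–6 mg/mL.
5. Verify the subunits by SDS-PAGE and estimate leftover dimer on a blue-native gel, which keeps complexes intact. If pairs have returned, first try retaining arginine during size exclusion, though that fix is unproven.

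Image a sample dominated by complete single complexes, and dock into pockets that lie within one copy.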